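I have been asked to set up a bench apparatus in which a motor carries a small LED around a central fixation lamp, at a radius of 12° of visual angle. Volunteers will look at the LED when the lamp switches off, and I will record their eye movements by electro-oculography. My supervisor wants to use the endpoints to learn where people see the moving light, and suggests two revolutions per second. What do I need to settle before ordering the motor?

A quick analysis would show endpoints well inside the circle, and I might wrongly take that as proof that people see a smaller orbit. At this radius and rate, saccades lose nearly half their amplitude. Even at 0.5 revolutions per second they lose about a quarter. The likely cause lies in planning or executing the movement, though a smeared position signal is possible. Either way, I cannot assume that endpoints show perception.

Undershoot appears to follow linear speed, so my best bet is a ceiling near 20°/s. Dividing by 2π × 12 gives about 0.26 revolutions per second. I need to check that on this apparatus by piloting nearby speeds, mixed with trials where the LED is parked. I will extinguish it at saccade onset to limit adaptation, keep short saccades and compare amplitudes with each person's stationary baseline.

The ceiling will not protect direction. I expect saccades to point where the LED was about 80 ms before they began, so direction gets its own analysis.

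I will order a motor that runs smoothly around and below a quarter turn per second.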